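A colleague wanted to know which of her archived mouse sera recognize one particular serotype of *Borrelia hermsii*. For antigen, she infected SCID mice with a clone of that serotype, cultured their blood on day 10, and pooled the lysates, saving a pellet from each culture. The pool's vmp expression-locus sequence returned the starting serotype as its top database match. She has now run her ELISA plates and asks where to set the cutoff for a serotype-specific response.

The cutoff has to wait until she knows what coated the plates. Most day-10 cultures from SCID mice should be expected to contain both the founder and switched variants. Gene conversion continues without antibodies, and a top database match can conceal minority types. A positive serum might therefore be recognizing another Vmp.

She should amplify the expression locus from each saved pellet and run uncut and restriction-digested products beside those of the inoculum. Once digestion is complete, additional bands point to a mixture. She should also examine the sequencing traces for overlapping peaks and resolve doubtful ones by deep sequencing.

If the material is mixed, she needs an earlier harvest, typed before pooling and confirmed by immunoblot. Day 3 is worth piloting, although the evidence that switching is undetectable then comes from immunocompetent mice. The day-10 expectation itself rests on little data, and the effect of mixtures on serology is unmeasured. Because her question demands strict specificity, retesting the sera against recombinant Vmp may be the soundest basis for a cutoff.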